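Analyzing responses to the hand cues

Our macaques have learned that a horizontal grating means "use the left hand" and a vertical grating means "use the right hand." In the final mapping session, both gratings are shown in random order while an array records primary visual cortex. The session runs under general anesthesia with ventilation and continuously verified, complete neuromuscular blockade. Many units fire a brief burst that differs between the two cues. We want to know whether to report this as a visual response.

1. Check the preparation. In awake animals, tiny instruction-specific movements can pass a stillness threshold and mimic cue tuning, which calls for decoding the instruction from each animal's residual motion. These animals are anesthetized and paralyzed, so that test is unnecessary.
2. Subtract pre-stimulus firing and count spikes in a fixed window, so both gratings are measured alike.
3. Compare gratings with a permutation test, correcting across units to limit false positives.
4. Report reliable differences as visual selectivity, because random ordering leaves the stimulus as the only systematic difference.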